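When does "blocked" mean zero? Cells carrying pore mutants of ORAI calcium channels can show no calcium entry in the standard test, yet keep producing calcium spikes when stimulated. An influx too small to see probably replenishes their stores, so the spikes misleadingly appear independent of the channels.

Mouse kidney extracts, too, can defy a block. After heating and an inhibitor, they may retain native phosphatase activity that is mistaken for an introduced reporter enzyme. Its source is unknown, so what these cases share is a pattern, in which activity outlasts the measure meant to end it.

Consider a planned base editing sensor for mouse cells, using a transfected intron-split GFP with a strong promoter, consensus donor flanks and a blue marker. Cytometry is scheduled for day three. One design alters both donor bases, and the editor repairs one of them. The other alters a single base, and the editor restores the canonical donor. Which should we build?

Each design presumes that its starting state is inactive, and a sensitive readout can expose whatever activity remains. The singly altered donor resembles the imperfectly closed pore. Its flanks probably preserve recognition, and many plasmid copies let limited splicing fill a cell with GFP. As with kidney, signal already present could be credited to what we added, or could hide a real effect.

Build the first design. Between consensus flanks, a single change at either donor position leaves a substantial fluorescent population, whereas two hits turn it off. Repairing one base is therefore enough to turn it on. Because this is known from only one intron, clone several double mutants and their predicted edited products, and test them without editor. Keep a pair with a dark starting state and a bright product. Report the percentage positive with editor divided by that of the cloned product, using identical gates, and give intensities too.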